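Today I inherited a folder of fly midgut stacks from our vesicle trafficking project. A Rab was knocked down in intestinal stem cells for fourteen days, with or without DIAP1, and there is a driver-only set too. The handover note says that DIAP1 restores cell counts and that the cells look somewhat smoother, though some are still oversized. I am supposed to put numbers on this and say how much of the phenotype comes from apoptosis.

I can't interpret those oversized cells yet, because DIAP1 can enlarge stem cells with no knockdown present. That rests on little evidence, so I need to see it in our flies. I'll set up DIAP1 alone and repeat the other three genotypes beside it. Only extra enlargement above that baseline will count, and a draw leaves size undecided.

I also doubt "smoother". Small cells are less convoluted anyway, so a group with fewer big ones could look rescued even if nothing improved at any given size.

After the area histograms, I'll graph 4π × area/perimeter² against area by genotype, get Spearman coefficients, and watch aspect ratio for stretching. If shape tracks area, I'll choose a shared range, verify comparable sizes, and note how many cells qualify. Using gut medians, I'll ask whether the combination is smoother than knockdown alone, indicating rescue, and rougher than DIAP1 alone, indicating persistence.

Then I'll move the cutoffs and put the whole-population numbers alongside. Even clear persistence won't let me exclude other ways of dying.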